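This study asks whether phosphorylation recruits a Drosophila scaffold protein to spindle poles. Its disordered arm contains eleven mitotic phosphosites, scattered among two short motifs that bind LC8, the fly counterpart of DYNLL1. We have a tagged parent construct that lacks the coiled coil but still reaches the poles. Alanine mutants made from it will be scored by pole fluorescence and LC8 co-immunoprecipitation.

We will protect each three-residue anchor, at least five residues upstream and a small downstream margin, counting borderline sites as inside. LC8 grips flanking residues too, so substitutions that spare anchors can still weaken binding, and losses accumulate across motifs. The main construct will carry alanines only outside these footprints. Protected sites will be changed separately, singly and combined, and compared with the parent and an anchor-disabled control, all lacking the coiled coil. If localization and binding fall together, even partially, we will not credit phosphorylation without further evidence.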